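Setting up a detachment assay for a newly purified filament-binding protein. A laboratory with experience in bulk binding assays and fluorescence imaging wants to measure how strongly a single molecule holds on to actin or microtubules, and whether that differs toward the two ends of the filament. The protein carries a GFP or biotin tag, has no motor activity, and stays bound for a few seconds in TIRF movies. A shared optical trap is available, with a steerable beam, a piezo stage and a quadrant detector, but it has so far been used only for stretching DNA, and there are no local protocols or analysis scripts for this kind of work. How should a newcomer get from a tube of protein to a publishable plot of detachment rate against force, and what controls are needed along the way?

I'd start with polarity-marked microtubules fixed to a coverslip, using slow ramps to load protein on a trapped streptavidin bead. Sudden jumps can create directional asymmetry, possibly by changing how the bond breaks. Your protein may be unaffected, but trust jumps only where ramps agree. Actin often works better in a three-bead dumbbell, which needs two traps.

Block with casein and dilute the protein until under 30% of beads bind. Calibrate at working height, around 0.05 pN/nm. Sweep the stage back and forth along the filament at 100 nm/s, keeping only attachments that begin at zero force.

Collect several hundred ruptures per direction across several beads and two preps. Calculate k(F) = r(F)p(F)/S(F), where p is the probability density of rupture forces, S the surviving fraction and r the loading rate. Fit r over each event's last 200 ms, since compliance lowers it. Bootstrap by bead.

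Check protein-free beads, bare surface, single-step release and unchanged rates on further dilution. Sweep a stuck bead first to check your detector. Compare low-force rates with TIRF, and confirm you detect asymmetry with nucleotide-free dynein motor domain.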